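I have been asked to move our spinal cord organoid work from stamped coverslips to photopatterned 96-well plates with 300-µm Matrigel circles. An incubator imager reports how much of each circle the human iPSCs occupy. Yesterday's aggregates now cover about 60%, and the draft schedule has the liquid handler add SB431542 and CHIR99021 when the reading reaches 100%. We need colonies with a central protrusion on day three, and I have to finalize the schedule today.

That trigger is too late. On plates as on coverslips, islands that are full at induction mostly become domes. I need most circles at least about half covered with matrix still exposed, which means today. I will start 10 µM SB431542 and 3 µM CHIR99021 now and renew them daily for three days. Any wells that have filled need replacing with a lighter seeding. I cannot validate the schedule by staining, since domes usually have a SOX2 center and T edge too. I will check shape in confocal side views.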